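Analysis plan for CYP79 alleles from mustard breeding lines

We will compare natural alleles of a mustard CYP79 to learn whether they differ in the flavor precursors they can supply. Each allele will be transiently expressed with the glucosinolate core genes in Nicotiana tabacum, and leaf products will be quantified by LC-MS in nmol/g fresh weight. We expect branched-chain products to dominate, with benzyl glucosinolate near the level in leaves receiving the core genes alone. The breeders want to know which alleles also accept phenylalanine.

The primary outcome will be the unsubtracted concentration. An active CYP79 can eliminate host background, so deducting a control value could conceal real minor activity. Evidence for this is sparse and comes from N. benthamiana, so we will check it in our host.

Every batch will include a no-CYP79 control and CYP79D2, which uses valine and isoleucine, with downstream genes and strain doses held identical. All products and detection limits will be reported for both controls. Lower benzyl glucosinolate with CYP79D2 will show that the background is not fixed. Its value will not serve as a blank, since weaker alleles may suppress less.

For allele mean M and no-CYP79 mean B, we will attribute between max(0, M − B) and M to the allele, assuming it does not increase host production. Sampling error will be reported separately.

A significant excess over B will support phenylalanine use. Alleles indistinguishable from B will be classed as unresolved and tested for oxime formation in microsomes supplied with phenylalanine alone.

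We will run both the aliphatic and aromatic core pathways before ranking or excluding substrates. The profiles will not establish what the alleles do in mustard.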